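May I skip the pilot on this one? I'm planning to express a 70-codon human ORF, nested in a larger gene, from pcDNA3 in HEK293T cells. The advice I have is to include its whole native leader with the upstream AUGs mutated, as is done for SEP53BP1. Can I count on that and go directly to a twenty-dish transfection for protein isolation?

No, it needs one small check. In your vector and cells, SEP53BP1 goes from undetectable as a bare ORF, despite ample mRNA, to readily detectable behind its AUG-free native leader. That benefit hasn't been established for other ORFs, including yours.

Build the recommended design as your first choice. Transfect it beside empty vector and a bare-ORF version with the same 3′ end, measure protein and RNA, and verify the band with a start-codon mutant. Scale up once you have that band.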